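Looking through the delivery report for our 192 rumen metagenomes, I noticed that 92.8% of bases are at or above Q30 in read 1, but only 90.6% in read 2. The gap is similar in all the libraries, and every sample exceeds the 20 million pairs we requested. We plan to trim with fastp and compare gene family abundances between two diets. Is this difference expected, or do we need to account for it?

Yes, this is expected, and it needs no special correction. Read 2 is usually a little worse on Illumina instruments because it is sequenced later, after the template has been resynthesised. Both figures are good, and a gap shared by all libraries shouldn't bias the diet comparison.

1. Run fastp in paired mode with the same settings throughout. The default quality filter plus `--detect_adapter_for_pe` and `--length_required 50` is a sensible start, with poly-G trimming enabled for NovaSeq or NextSeq data.
2. Combine the reports in MultiQC and check that retention is similar between diets.
3. Remove host reads, and ideally feed plant reads, since their proportions can vary with diet.

Then go ahead with gene family profiling, normalising for the depth remaining after filtering.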